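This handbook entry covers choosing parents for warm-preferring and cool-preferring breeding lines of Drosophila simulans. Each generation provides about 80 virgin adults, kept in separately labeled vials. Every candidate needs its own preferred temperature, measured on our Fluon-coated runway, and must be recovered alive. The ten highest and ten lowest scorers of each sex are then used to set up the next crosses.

Score each candidate with one reading after three minutes alone on the runway, once you have confirmed that timing for this species.

1. Compare 3-, 10- and 20-minute readings, starting with a dozen flies per duration. Lone D. melanogaster settle in about three minutes, but the evidence is slim and another species may be slower. Wait longer only if drift is appreciable beside the differences you are selecting.
2. Equilibrate the 18–30°C gradient for ten minutes under steady light, so that all candidates face the same choice.
3. Admit one fly, leave it for three minutes, and note the temperature at its resting place. Once it has settled, tracking or the 20–30 minutes customary for groups adds little.
4. Return it to its vial and recheck the gradient, because handling can disturb it.
5. Work only within the same two mid-afternoon hours. Preference can rise through the day, so long trials running into the evening risk selecting parents for their place in the queue.
6. Book three or four afternoons. At 4–5 minutes per fly including handling, each holds 24–30 candidates.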